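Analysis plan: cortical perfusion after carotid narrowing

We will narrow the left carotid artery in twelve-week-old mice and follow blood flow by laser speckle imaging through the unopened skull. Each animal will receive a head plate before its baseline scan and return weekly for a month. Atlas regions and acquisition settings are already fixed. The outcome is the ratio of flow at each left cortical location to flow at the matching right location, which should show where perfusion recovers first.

Preparation. Every ratio requires two readable locations, so windows will use Norland Optical Adhesive 61 (NOA61), which remains correctable until ultraviolet exposure. Cyanoacrylate and methacrylate harden unprompted and tend to retain defects that resemble absent flow. Bone will receive no pretreatment, because EDTA offers no measurable gain in vessel visibility and urea/detergent clearing usually fades within weeks.

We will glue the plate to clean, dry skull outside the field and wait ten minutes. A central drop of NOA61 will receive a 10 mm coverslip, and gaps will be filled from the edge. Crucially, curing will begin only after every bubble has been removed under magnification. We will shield the eyes, illuminate until solid, and cap the glass before cementing.

Analysis. Flow will be estimated as 1/K², where K is local standard deviation divided by mean intensity. Black patches matching visible window defects will be excluded together with their contralateral counterparts.

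Validation. Support for this preparation is limited, and laboratories report mixed outcomes. Pilot animals will therefore have their obscured fraction measured weekly for four weeks.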